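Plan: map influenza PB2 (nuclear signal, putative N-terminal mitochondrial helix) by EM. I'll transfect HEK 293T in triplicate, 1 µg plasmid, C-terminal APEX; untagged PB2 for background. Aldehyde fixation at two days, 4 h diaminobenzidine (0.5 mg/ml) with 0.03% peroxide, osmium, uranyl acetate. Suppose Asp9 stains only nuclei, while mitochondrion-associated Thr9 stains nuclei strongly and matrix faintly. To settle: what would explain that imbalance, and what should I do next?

APEX polymerizes diaminobenzidine locally, and osmium makes the deposit electron dense. Staining therefore marks where the fusion accumulates, although a 4 h reaction may saturate and darkness is only a rough guide to amount. Matrix import requires an exposed, positively charged N-terminal amphipathic helix, which Asp9 would weaken.

Could the tag be redirecting PB2? At the C-terminus it leaves that helix free. It lies nearer the nuclear signal, but strong nuclear staining indicates that this still works. Both variants carry the same tag, so matrix staining that follows residue 9 reflects PB2's own targeting.

The likely explanation is competition between two signals of unequal strength. Efficient nuclear import captures most PB2, while a minority of Thr9 engages the mitochondrial translocases before folding or binding importins. Asp9 loses that minor route.

Next, score matrix density blind against untagged PB2 across the triplicates, and quantify the split by fractionation and immunoblotting, with protease protection to confirm import. Then disable the nuclear signal in the Thr9 fusion. Stronger matrix staining would support competition, whereas cytosolic accumulation alone would indicate an intrinsically weak mitochondrial signal.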